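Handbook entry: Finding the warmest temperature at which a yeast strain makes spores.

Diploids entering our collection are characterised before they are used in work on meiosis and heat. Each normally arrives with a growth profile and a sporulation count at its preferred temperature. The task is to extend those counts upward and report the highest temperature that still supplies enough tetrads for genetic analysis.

1. Include acetate plates as well as liquid cultures. Flasks alone can put the limit too low, because some strains that scarcely sporulate in warm liquid do so abundantly on agar.
2. Start three colonies in 5 mL YPD each for independent replicates. Grow overnight at 30 °C, or 25 °C for the more heat-sensitive S. uvarum.
3. Collect the cells gently into 450 µL sterile water. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, which starves them into meiosis. Prepare extra overnights for longer series and the flasks.
4. Hold both formats at every temperature, including the control, for ten days. This separates the effect of heat from that of the procedure.
5. Suspend some lawn in water and score 200 or more cells twice per sample. Record complete tetrads separately, since total asci overstate the usable yield.
6. Report the limit together with its method, and step down in temperature only if both formats fail. Few strains have been compared directly, and agar will not rescue them all.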